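A preparation step can create the very variants that an assay is meant to find. When splicing of plant bZIP60 RNA is measured by PCR product size, wholly unspliced template gives a faint peak at the spliced position, probably through miscopying at a double hairpin. Analysts measure that background with genomic DNA and subtract it.

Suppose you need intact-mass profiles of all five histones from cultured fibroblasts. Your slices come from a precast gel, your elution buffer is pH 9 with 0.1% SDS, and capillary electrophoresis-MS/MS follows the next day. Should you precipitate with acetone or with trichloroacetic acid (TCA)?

This sample also passes through potentially reactive conditions before measurement, so new forms may arise on the way. In basic eluate, acetone probably condenses and modifies protein. The resulting +98 Da satellites, like the false splice peak, suggest biology that isn't there and weaken the parent signal.

Subtraction won't suffice, because acetone can also leave H1 undetectable. Ice and shorter incubations are unreliable safeguards. Choose TCA, which retains H1:

1. Add 33 µL of 100% (w/v) TCA per 100 µL of eluate.
2. Ice for 30 minutes, then spin cold at 10,000 × g for 10 minutes.
3. Wash the acidified pellet twice with 500 µL of cold acetone.
4. Dry completely before redissolving in basic buffer.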